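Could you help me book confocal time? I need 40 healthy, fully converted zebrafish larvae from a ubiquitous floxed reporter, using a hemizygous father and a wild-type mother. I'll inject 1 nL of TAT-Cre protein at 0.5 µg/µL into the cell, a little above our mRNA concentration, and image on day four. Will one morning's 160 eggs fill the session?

Most people would worry about killing embryos, but at your 0.5 ng they stay about as healthy as controls.

I'd look instead at using mRNA as the yardstick for a protein. Every message is read repeatedly, but a protein bolus gets no top-up, which probably explains why a seemingly generous amount can be too small. At your dose, only about a fifth of healthy carriers convert fully. Your 80 carriers would supply roughly a dozen usable larvae, and the rest of the booking would be wasted on mosaics.

Raise the concentration to 1 µg/µL, giving 1 ng per embryo. About two thirds of carriers should then be both healthy and fully converted, so 160 eggs should provide around 50. If your drop size is uncertain, lean towards 2 ng, because halving the dose costs most of the yield and toxicity is only established at 10 ng. Before imaging, select larvae that show the new colour evenly and have lost the old one.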